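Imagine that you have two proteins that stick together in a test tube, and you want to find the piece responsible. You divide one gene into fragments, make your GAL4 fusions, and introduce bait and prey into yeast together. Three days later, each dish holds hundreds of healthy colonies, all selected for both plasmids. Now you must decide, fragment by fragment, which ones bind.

Most people test a handful, wrongly trusting every colony to behave alike. Yet a real interaction may light up just 5–20% of them. Raise 0.95 to the sixth power: at the low end, six picks miss it 74% of the time. Pool them and you lose the frequency. So patch 50–100 individually per pair, do the same for both empty-vector controls, and count what proportion turns the reporters on. Look for a repeatable excess over background, even if most stay silent. We don't know how many pairs behave this way, so count your uncut protein first.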